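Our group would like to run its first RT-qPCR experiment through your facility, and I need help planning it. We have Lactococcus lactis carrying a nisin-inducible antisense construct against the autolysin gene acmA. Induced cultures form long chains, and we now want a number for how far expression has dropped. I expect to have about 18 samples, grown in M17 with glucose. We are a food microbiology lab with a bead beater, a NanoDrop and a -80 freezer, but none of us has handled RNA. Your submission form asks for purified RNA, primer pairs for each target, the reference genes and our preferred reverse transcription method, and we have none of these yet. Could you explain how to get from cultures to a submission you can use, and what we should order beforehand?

Send us DNase-treated total RNA and request random hexamer priming, since oligo(dT) is unsuitable for bacteria. For your main acmA pair, put one primer well inside the region your antisense covers and the other wholly outside, so it cannot amplify the antisense. Add a second pair downstream. RNA there can survive cleavage at the binding site and hide knockdown, though this may not hold in Lactococcus, so check by comparing the two results. If the antisense covers the whole transcript, request strand-specific reverse transcription.

Order RNAprotect Bacteria, a column kit such as RNeasy, 0.1 mm glass beads, TURBO DNA-free, filter tips, and RNase-free tubes and water. Use Primer-BLAST to design both acmA pairs and one each for the candidate references tuf, gyrA and rpoB, aiming for 80 to 200 bp products and melting temperatures near 60 °C.

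For 18 samples, I'd grow six independent cultures each of induced antisense, uninduced antisense and nisin-treated empty vector. Induce around OD600 0.2 and harvest an hour later, mixing 2 ml with 4 ml RNAprotect. Wait five minutes, pellet and freeze at -80 °C.

Practise on two spare pellets first, wearing gloves. Beat in lysis buffer for three 30-second bursts, cooling on ice between them, then purify and treat with DNase. Aim for 20 µl at 50 ng/µl or more, 260/280 near 2.0 and two sharp ribosomal bands on a gel.

Submit on dry ice, requesting primer efficiency curves, reference stability checks, controls without reverse transcriptase and separate results for each acmA pair. A modest drop could still fit your long chains, because antisense can also block translation.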